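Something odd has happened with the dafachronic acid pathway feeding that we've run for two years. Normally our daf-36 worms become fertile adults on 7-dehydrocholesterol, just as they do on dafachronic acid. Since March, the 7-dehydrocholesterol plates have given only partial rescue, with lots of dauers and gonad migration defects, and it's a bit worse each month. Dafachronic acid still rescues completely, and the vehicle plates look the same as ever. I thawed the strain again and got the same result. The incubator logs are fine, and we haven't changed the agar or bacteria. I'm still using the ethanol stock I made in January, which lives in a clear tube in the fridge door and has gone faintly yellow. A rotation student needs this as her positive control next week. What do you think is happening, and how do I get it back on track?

Your 7-dehydrocholesterol stock has almost certainly oxidized. It is very sensitive to air and light, and the yellowing and steady decline both fit. Full rescue by dafachronic acid shows that the worms still respond normally downstream.

- Retire the January stock and any plates made from it. Order fresh powder today, since an opened bottle may also have deteriorated.
- Dissolve it in fresh absolute ethanol at your usual concentration under dim light, making sure no crystals remain.
- Freeze single-use aliquots in tightly capped amber glass vials at -80 °C, under argon or nitrogen if available. If you only have -20 °C, remake them about monthly.
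- Warm each aliquot to room temperature before opening, add it to plates on the day of use or the day before, and keep them dark.

As soon as you can, compare new stock, a last aliquot of the old, vehicle and dafachronic acid using synchronized eggs at your usual temperature. Dauers and gonad defects should be scorable in three to four days. Full rescue with only the new sterol stock confirms the cause. If it is still partial, check the concentration and try another lot.

Have the student run dafachronic acid alongside, so she has a working positive control even if the powder arrives late. I'd also flag any experiments since March that relied on the old stock.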